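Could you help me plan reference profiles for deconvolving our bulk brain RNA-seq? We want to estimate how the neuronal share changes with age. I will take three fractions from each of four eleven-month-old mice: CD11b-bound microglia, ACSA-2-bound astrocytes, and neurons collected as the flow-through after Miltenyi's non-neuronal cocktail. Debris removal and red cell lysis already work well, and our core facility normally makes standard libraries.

Two of your references are captured by a marker, while the neuronal one consists of leftovers. Those can be at least 90% neurons, but they can also include many endothelial cells or oligodendrocytes. Your model would then count vessel or myelin transcripts as neuronal in every bulk sample. Outcomes are inconsistent across laboratories, so establish yours before building the references.

1. Run a pilot in ice-cold DPBS containing calcium, magnesium and 0.5% BSA. Spin the ACSA-2-negative cells for 10 minutes at 300 × g and 4°C, then take them up in 80 µL.
2. Incubate with 20 µL of cocktail for 5 minutes at 2–8°C. Follow directly with 20 µL of anti-biotin MicroBeads for 12 minutes at that temperature.
3. Top up to 500 µL and apply to a rinsed LS column in the magnet. Pool the effluent with two 1 mL washes.
4. Use RT-qPCR to compare neuronal Map2 and Tubb3 with endothelial Pecam1 and Cldn5, glial Olig2, Aif1 and Gfap, and pericyte Kcnj8 and Rgs5. This check determines whether the reference is usable.
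5. If endothelium remains, include 10 µL of CD31 MicroBeads with the anti-biotin beads, remembering that they do not target pericytes. If oligodendrocytes remain, try anti-O4 MicroBeads before the cocktail.
6. The CD31 benefit is poorly documented, so compare halves of one suspension with and without it, pooling brains if needed. A two-cycle rise in Ct(Cldn5) − Ct(Map2) would mean about fourfold less relative endothelial signal. Titrate if necessary while watching neuronal recovery.
7. Measure cells and RNA. Neurons may number only a few tens of thousands, although some protocols give hundreds of thousands or more. Below about 100 ng, request one low-input method for all three fractions, such as 3′-end sequencing with unique molecular identifiers.

Then build your signatures, accounting for any library differences from the bulk data. If you need representative neuronal subtypes, consider sorted nuclei.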